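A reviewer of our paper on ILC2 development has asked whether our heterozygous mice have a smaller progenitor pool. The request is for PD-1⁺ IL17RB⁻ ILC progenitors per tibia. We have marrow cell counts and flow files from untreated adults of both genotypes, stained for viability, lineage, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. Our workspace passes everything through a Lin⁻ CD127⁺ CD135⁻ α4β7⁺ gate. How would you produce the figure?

Most people would reuse the existing α4β7⁺ gate, and here that is correct. It undercounts cells further along the ILC2 pathway, because α4β7 diminishes with the onset of IL17RB. Had the reviewer wanted late committed precursors, you would drop it and count Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells. The request, however, concerns IL17RB⁻ progenitors, which come before that decline and stain brightly for α4β7.

Keep the workspace, making sure that it starts from live singlets. Beneath the α4β7⁺ gate, add an ST2⁻ IL18Rα⁺ gate and then a PD-1⁺ IL17RB⁻ gate, positioned with your fluorescence-minus-one controls. You need that last gate because committed cells also express IL18Rα, giving it up only after they become ST2⁺.

Express the final events as a fraction of live singlets and multiply by each tibia's live cell yield. Plot one point per mouse, and give the difference between genotypes with its confidence interval. Put the full gating sequence in the legend so that the reviewer can see which stage you measured.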